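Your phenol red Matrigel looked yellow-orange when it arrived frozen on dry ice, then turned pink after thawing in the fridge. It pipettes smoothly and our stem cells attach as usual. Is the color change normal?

Yes, that color change is normal, and you can keep using the Matrigel as usual. Frozen or freshly thawed vials containing phenol red can range from straw yellow to dark red.

Phenol red is a pH indicator, and Matrigel is supplied in a bicarbonate-buffered medium. Carbon dioxide from the dry ice, together with freezing itself, shifts the pH and turns the dye yellow or orange. As the vial thaws and the carbon dioxide equilibrates, it returns to pink. This is reversible and doesn't affect performance, which fits with your smooth pipetting and normal cell attachment. There is no need to adjust the pH or run any extra tests.

You may see the same change in your own frozen aliquots. If you haven't divided the vial yet, swirl it gently on ice and dispense single-use portions with chilled tips and tubes, since it starts to gel above about 10°C. Size them using the dilution factor or protein concentration on the lot's certificate of analysis, and store them at -20°C or below in a freezer without automatic defrost.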